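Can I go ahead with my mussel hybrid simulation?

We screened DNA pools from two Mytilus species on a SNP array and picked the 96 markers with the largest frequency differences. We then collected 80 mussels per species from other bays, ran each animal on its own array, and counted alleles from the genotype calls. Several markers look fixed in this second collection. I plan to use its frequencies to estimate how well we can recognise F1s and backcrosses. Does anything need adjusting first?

You can use those frequencies as they stand.

Adjustment is called for when the frequencies feeding a simulation were estimated from the array signal of mixed DNA. Measurement noise then adds apparent divergence, and uncommon alleles may be scored as missing, so the parents look easier to separate than they are. In that case you would measure the excess Fst and move the parental frequencies closer together.

Your pools only nominated markers. The numbers going into your simulation were counted from single animals, so pool error cannot reach them. At worst it led you to choose a few mediocre SNPs, and your second collection already reflects their real performance. Those mussels also came from bays that had no role in marker choice, which deals with the optimism of testing a panel on its discovery samples.

Proceed in the ordinary way:

1. Check call rates and genotype clusters, and look for duplicates or admixed animals, since the references should represent the parental species.
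2. At each SNP, divide the allele count by twice the number of successfully called mussels in that species.
3. Simulate pure animals by drawing both alleles from one species, and F1s by drawing one from each. For a backcross, draw one allele from the recurrent species and the other using the mean of the two species' frequencies. This assumes unlinked markers, so thin them or model linkage if necessary.
4. Classify the simulated animals with the software and probability threshold you intend to use in the survey, keeping the test animals separate from the reference set.
5. Report the correct, incorrect and unassigned proportions for each class.

An allele unseen in 80 mussels may still be present at low frequency. That is ordinary sampling uncertainty, worth stating in your report, but it gives you no reason to apply a pooling adjustment. Doing so would tend to undersell your panel.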